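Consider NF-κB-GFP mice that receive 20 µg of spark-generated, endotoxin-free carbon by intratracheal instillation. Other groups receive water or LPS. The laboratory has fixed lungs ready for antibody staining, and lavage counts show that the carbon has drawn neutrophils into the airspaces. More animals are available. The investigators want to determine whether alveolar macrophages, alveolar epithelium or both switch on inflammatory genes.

A cell stains only if it accumulates enough GFP to exceed tissue background. LPS clears that threshold easily. A weak stimulus may leave every cell below it while their combined chemokine output still recruits neutrophils. This is the likely, though unproven, reason that carbon-inflamed lungs can stain blank. It follows that the deciding measurement should be qPCR of the cells' own target genes, and each step comes from that requirement.

1. Transcripts are transient, so locate the peak using whole-lung qPCR, lavage chemokines and neutrophil counts. Begin at 12 hours, and also collect macrophages at 3 and 6 hours.
2. Instillation itself can alter expression, so include time-matched vehicle as well as LPS. Use at least four independent preparations, counting each pool once.
3. Whole-lung RNA mixes its sources, so separate them. Lavage, perfuse, digest with dispase, split off CD45-positive cells and deplete fibroblasts. Verify type II purity with pro-surfactant protein C staining.
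4. Neutrophils carry Tnf and Il1b transcripts, so purify lavage macrophages by sorting or two hours of adherence.
5. One gene can mislead, so measure Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz.
6. RNA input varies, so calculate ΔCt = target Ct − mean Ct of Actb and Hprt. Each cycle roughly doubles the product, making relative abundance 2^(−ΔCt).
7. Baselines differ, so subtract the same population's vehicle ΔCt to obtain ΔΔCt. Report induction, 2^(−ΔΔCt), beside abundance.
8. Accept a population as responsive when several targets rise reproducibly, irrespective of GFP. If they stay flat throughout but rise with LPS, report no detectable response.
9. Match the induced genes to lavage chemokines. An unexplained whole-lung signal suggests a population lost during isolation.

Type I cells are mostly lost and remain untested. Attributing the induction to NF-κB needs direct evidence such as DNA binding, and proving which cells start the inflammation needs depletion or cell-specific knockout.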